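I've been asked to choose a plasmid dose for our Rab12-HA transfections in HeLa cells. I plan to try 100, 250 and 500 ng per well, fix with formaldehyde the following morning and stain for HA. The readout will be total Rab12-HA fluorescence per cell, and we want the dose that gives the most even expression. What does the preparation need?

The fluorescence in each cell will come from antibody bound to the tagged protein that formaldehyde holds in place, both soluble and membrane-bound. I expect that to look like a fairly uniform glow.

Such a glow would be a nuisance if I had to name Rab12's compartment. For that job, I'd open the unfixed cells with cold digitonin and rinse them, which gives a Golgi pattern. I'd also test it against a Golgi marker, since what one lab sees isn't always what the next sees.

But my readout is the total per cell. Soluble Rab12 belongs in that number, and extraction would pour it down the sink. I don't need to resolve any organelle to add up the signal.

What I do need is identical staining, one exposure that doesn't saturate the brightest cells, and an untransfected well for background. Then I can outline whole cells, sum their background-corrected intensities and compare the spread relative to the mean at each dose. I'll use ordinary direct fixation for all three.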